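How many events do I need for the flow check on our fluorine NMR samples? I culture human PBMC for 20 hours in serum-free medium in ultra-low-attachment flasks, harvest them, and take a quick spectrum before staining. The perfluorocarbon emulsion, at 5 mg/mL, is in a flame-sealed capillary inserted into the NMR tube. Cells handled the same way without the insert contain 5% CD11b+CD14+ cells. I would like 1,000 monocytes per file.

Divide your target by the frequency you already measured. That gives 1,000 / 0.05, or 20,000 live events, and your usual margin will be enough.

The time to budget far more is when PBMC have been incubated overnight in the emulsion itself. Their measured monocyte fraction can then fall to around a tenth of the unlabeled value or less, even though viability looks fine. Your emulsion is sealed in glass, so the cells never touch it or take it up. They are unlabeled cells, and your 5% baseline already reflects the culture and harvest.

To find the number to stain, divide 20,000 by your viability and by the fraction that survives staining and gating. If those are 0.90 and 0.60, for example, you need about 37,000 cells, so 75,000 gives you a comfortable twofold cushion. Gate on live CD45+ singlets as you normally do, and tell the instrument to stop once it has 1,000 CD11b+CD14+ events.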